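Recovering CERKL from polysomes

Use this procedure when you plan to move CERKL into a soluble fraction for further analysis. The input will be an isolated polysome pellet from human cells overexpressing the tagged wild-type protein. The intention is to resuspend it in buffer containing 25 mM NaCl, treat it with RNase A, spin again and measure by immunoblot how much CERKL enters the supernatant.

A quick reading of a low-salt digest can wrongly dismiss a role for RNA when the material is whole lysate or a cytoskeletal fraction. There, overexpressed CERKL holds on to partners such as PABP unless RNase and high salt are applied together. This procedure starts from isolated polysomes, however, and RNase A releases CERKL from those even at 25 mM NaCl. The ordinary digest is the right one.

1. Resuspend the pellet gently on ice in the 25 mM NaCl buffer, keeping its usual magnesium. Magnesium keeps ribosomes intact, and an even suspension prevents clumps from trapping protein.
2. Save a small portion as input. You will need it to check that the final fractions account for the CERKL you began with.
3. Divide the remainder equally between two tubes. Using one suspension ensures that both contain the same material.
4. Add RNase A to 100 µg/mL in one tube and an equal volume of buffer to the other. The second tube shows how much protein comes off through handling alone.
5. Incubate both for the same time at the same temperature, so that any difference can be attributed to the enzyme. Use separate tips to keep RNase out of the control.
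6. Centrifuge under the conditions used to pellet the polysomes. Ribosomes will sediment while released protein remains above them.
7. Collect each supernatant without disturbing the pellet, and resuspend each pellet in a matching volume. Equal volumes make the lanes directly comparable.
8. Blot the input and all four fractions for CERKL and a ribosomal protein. The ribosomal marker distinguishes real release from incomplete pelleting.

Expect CERKL to shift into the supernatant of the digested tube. Release in this buffer already establishes that the association depends on RNA, so further digests at higher salt are unnecessary. Keep the buffer at 25 mM NaCl and take the RNase-treated supernatant forward.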